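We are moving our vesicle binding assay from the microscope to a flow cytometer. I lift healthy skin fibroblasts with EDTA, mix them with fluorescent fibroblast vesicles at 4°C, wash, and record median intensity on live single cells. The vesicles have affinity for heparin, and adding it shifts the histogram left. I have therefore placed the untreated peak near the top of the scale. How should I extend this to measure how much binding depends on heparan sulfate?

Bound-vesicle fluorescence can move either way when heparan sulfate (HS) is removed, regardless of what heparin does. HS can shield against attachment, and fibroblasts may carry about 2 to 2.5 times as many vesicles once either surface is cleared. Your peak could run off the scale.

First, lower the detector gain using a digested pilot tube, so that the whole population stays measurable from 0.1 to 5 times control.

Next, treat cells with heparinases I and III, at 1.2 and 0.6 milliunits/mL respectively, for an hour at 37°C. For the vesicle arm, halve the doses, digest overnight at room temperature, repurify by size exclusion, and check brightness and counts. Carry mocks throughout, and verify depletion by cell staining and vesicle ELISA.

After cold binding at equal particle doses, subtract the matching cell-only median from each sample. Average ln(treated/mock) over independent runs and exponentiate it. A reproducible rightward shift supports a barrier, while a leftward one supports attachment through HS. Findings vary between labs, so check your suspended cells without presuming either answer.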